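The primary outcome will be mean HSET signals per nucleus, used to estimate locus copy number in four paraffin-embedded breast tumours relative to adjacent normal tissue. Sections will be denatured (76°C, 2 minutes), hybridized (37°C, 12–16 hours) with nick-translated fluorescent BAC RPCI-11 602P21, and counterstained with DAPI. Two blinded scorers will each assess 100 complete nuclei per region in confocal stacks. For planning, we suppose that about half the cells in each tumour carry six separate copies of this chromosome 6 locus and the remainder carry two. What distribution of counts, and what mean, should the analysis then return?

Let's begin with the two populations. If half the nuclei have two copies and half have six, we get 0.5 × 2 + 0.5 × 6 = 4 signals per nucleus, against two in normal tissue. Now we can ask whether the measurement would change that much.

The obvious concern in paraffin sections is that the knife cuts nuclei and removes signals. Here, though, we are scoring complete nuclei in confocal stacks, so cut ones are excluded. We do need sections thick enough to contain them, since selecting whole nuclei can favour smaller ones. If six-copy nuclei were larger and fell to 40% of those scored, our mean would be 3.6. But extra copies of one locus need not enlarge a nucleus, and we have no stated reason to expect a strong bias.

Next, we could miss or merge spots. The copies are separate, and six spots a fraction of a micrometre across will usually be resolvable in a nucleus several micrometres wide. At an illustrative 90% detection, we would get means of 3.6 and 1.8, with some sixes read as fives or fours, but the ratio would remain two. Replicated loci can push counts the other way, although scoring close doublets as one signal keeps that small. Neither effect should erase a four-copy gap.

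So we should expect a bimodal distribution, with roughly 50 nuclei at or near two signals and 50 at or near six, and a mean of about four, perhaps slightly lower. Adjacent normal tissue should peak at two, giving a ratio of about two. With 100 nuclei, the sampling standard error of each tumour mean is roughly 0.2. We should show the histogram alongside it, because the mean correctly estimates average copy number even though few nuclei will actually show four signals.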